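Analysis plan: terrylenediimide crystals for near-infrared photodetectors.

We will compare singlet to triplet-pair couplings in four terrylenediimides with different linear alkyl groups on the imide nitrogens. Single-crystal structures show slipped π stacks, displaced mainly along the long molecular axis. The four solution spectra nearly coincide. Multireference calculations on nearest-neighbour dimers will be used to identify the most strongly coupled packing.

We will first search intact dimers for chain atoms over the partner's π core. In perylenediimides, such contacts can alter couplings up to about twofold despite unchanged excitation energies, and hydrogen or methyl caps miss them.

Contacting chains will be retained through those atoms, with ethyl as the minimum and the crystal geometry preserved. This guidance rests on limited calculations for a different chromophore, so each shortened model's coupling will be checked against complete chains at one affordable level. Caps will grow until the values agree, and only differences well beyond the residual error will be ranked.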